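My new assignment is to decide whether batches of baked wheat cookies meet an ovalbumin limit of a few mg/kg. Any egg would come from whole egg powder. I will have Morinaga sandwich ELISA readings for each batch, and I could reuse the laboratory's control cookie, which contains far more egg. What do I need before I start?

I need a reference at the limit. This kit recovers around four fifths of the ovalbumin from concentrated cookies, but only just over a third from trace ones. Borrowing our control's recovery would roughly halve my answers, even with identical baking, and I could pass a failing batch.

I will put diluted egg powder into matching dough before baking, setting the dose by ovalbumin added per finished cookie mass. I will extract that reference with my samples and pass a batch only if its reading is lower by more than the measurement uncertainty.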